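A virologist would naturally assume that frozen stocks keep. Yet I read that mavirus-like virophages, small viruses that rely on a giant virus to multiply, reportedly stop being infectious when frozen as free particles. Nobody knows why.

Similarly, separating long DNA strands at the usual 85 °C for methylation sequencing yields less amplifiable material than a cooler recipe, probably because heat breaks them. In both cases, an unquestioned temperature step costs function without obvious damage.

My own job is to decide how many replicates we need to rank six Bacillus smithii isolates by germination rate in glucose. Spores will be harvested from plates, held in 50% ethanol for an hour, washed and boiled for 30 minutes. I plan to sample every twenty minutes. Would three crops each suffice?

I too am trusting a customary temperature to spare something delicate. Boiling is my freezer, and the sugar response my infectivity. If it goes, all six isolates will look equally inert, however many crops I grow.

In Geobacillus and Parageobacillus, ethanol followed by boiling leaves at most 5% germinating, although each alone activates. That points to dropping a treatment, rather than lowering the temperature as with DNA. For my species it is only a suspicion.

I'll first split three crops of each isolate four ways: untreated, ethanol, heat, and ethanol then heat. I'll score 100–150 spores at zero and four hours, with and without 100 mM glucose. If a single treatment responds, I'll use it alone and set replication from its crop-to-crop scatter.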